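A quick look at well-stained heart valve lining cells, made from stem cells, suggests that their identity is settled. Yet cells made with the growth factors VEGF, BMP4 and TGFβ1 can drift toward a connective tissue state within days, probably because the last two factors encourage that change.

Human B cells can be similarly flattering. The messenger IL-13 activates their signalling protein STAT6 within minutes, even when a shortened receptor suppresses the later response. In both cases, the test is passed before the harder requirement is met.

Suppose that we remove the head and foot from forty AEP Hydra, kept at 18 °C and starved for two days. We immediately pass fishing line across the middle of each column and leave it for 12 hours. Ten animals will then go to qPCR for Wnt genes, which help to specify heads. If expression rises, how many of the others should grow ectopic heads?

Wnt expression, like the stain and STAT6, reports a beginning. Building a head, like holding an identity or completing a response, demands more, so a forecast from qPCR risks being too high. The size of the gap has to be known for each strain, and here the answer is essentially no heads. Basel, 105 and AEP all raise Wnt expression, but only Basel and 105 form ectopic oral structures. Stronger inhibition in the AEP column is one proposed explanation.

A later readout would reveal this failure, but curing it takes different animals. Use Basel, with impaled intact animals as negative controls, and count ectopic tentacles four days after injury. For heads at the foot end, thread lengthwise for 12 hours and then cut off the oral half, whose regenerating end otherwise suppresses them.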